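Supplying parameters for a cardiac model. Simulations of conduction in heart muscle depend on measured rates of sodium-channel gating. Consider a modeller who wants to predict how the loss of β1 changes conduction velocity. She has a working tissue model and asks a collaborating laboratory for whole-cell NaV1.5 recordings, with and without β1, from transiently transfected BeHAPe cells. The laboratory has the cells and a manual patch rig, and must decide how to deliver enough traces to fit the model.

Every trace begins with a gigaohm seal on a single cell. Routine trituration in fresh medium makes BeHAPe cells bleb and resist sealing, which can leave nothing to fit. Prepare conditioned medium beforehand by filtering medium from a culture kept a week past confluence. The day before recording, lift the cells with Versene, wash and resuspend in that medium, and disperse through 10 µm mesh with minimal pipetting. Plate sparsely in the same medium, and finish each dish within about 30 minutes in bath solution. The benefit is partial and supported only qualitatively, so pilot the yield.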